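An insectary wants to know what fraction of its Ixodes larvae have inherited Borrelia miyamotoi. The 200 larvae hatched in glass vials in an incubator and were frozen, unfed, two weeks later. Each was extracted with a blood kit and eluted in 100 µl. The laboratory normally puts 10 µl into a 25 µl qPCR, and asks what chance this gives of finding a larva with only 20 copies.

With N copies scattered through eluate volume V, an aliquot v averages Nv/V copies. Poisson sampling leaves it empty with probability exp(−Nv/V), so detection is at best 1 − exp(−Nv/V).

This assumes that sampled copies amplify. Extracts of ticks removed from hosts can fail outright at large volumes, which argues for 2 µl, although reports are mixed and each laboratory should check by spiking. These larvae, however, never attached to a host. Keep 10 µl and the usual controls. Detection is then up to 1 − exp(−2), or 86%, against 33% with 2 µl.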